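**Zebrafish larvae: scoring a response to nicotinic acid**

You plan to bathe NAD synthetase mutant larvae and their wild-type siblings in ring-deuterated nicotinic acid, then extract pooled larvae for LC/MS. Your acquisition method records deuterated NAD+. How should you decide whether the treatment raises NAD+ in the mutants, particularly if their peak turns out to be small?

Most people would first add more tracer, but the deuterated peak counts only NAD+ that keeps the supplied ring. In synthetase-deficient mouse intestine, nicotinic acid raises unlabeled NAD+, so check for that in your fish. Add vehicle groups for both genotypes. Quantify NAD+ from M+0 (unlabeled) through M+4 per tissue mass, using standard curves and natural-abundance correction. Within each genotype, subtract the vehicle mean from the treated mean for unlabeled, labeled and total NAD+, with confidence intervals. Score the mutants as responding if their total rises.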